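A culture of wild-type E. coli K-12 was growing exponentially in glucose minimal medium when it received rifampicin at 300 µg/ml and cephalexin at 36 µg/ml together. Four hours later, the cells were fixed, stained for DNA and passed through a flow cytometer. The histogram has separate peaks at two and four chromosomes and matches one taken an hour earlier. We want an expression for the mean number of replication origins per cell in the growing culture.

Each origin yields one chromosome, so with division blocked and forks finished, final chromosomes = starting origins + origins gained after treatment.

The last term matters with chloramphenicol, which stops translation quickly but lets initiation continue, making even sharp peaks only an upper bound. These cells, however, have normal DnaA and received rifampicin, so we take that term as approximately zero. Averaging gives the usual result: mean origins = 2f(2) + 4f(4), where f is each peak's fraction of cells.

Laboratories disagree about chloramphenicol's excess, so compare both drugs on a split culture before ever substituting it.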